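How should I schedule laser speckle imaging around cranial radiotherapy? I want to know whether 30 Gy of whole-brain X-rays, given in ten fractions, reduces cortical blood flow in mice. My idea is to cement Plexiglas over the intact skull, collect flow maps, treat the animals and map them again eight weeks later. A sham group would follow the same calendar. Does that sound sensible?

Best answer: I would move the surgery. Irradiation can make an installed Plexiglas window optically worse, though only anecdotal evidence supports this. Altered speckle contrast could then look like altered flow, and your shams, with their unexposed windows, would not correct it.

If pretreatment maps are essential, first compare clarity, reflectance and vessel sharpness in a few irradiated and sham windows for eight weeks at fixed settings. Keep your schedule only if both stay clear. Otherwise, randomize age-matched mice to X-rays or sham treatment, implant afterwards and compare flow between groups.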